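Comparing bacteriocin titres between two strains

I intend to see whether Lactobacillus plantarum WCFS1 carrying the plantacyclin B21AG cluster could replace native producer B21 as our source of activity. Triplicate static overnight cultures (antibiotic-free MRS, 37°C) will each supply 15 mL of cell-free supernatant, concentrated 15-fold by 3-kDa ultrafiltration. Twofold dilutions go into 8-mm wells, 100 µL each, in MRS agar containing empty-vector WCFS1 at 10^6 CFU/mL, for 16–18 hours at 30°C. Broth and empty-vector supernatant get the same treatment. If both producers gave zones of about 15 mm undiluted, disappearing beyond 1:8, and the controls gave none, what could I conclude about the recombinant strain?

Overnight L. plantarum cultures bring MRS down to about pH 4, so the first question is whether acid could make those zones. Lactic acid passes through a 3-kDa membrane and is not concentrated, whereas the roughly 5.7-kDa peptide is retained. The indicator is itself an acid-tolerant L. plantarum. Most decisively, the empty-vector supernatant comes from the same host, should be similarly acidic, receives the same treatment and gives no zone. Acid therefore does not explain inhibition that persists through an eightfold dilution, and the difference from the empty-vector strain ties the activity to the cloned cluster.

An endpoint of 1:8 with 100 µL per well corresponds to 80 arbitrary units per mL of concentrate, or nominally about 5 per mL of original supernatant. Both producers share the medium, concentration step and indicator, so their titres can be compared directly. Twofold dilutions resolve differences of about twofold, and the matching 15-mm zones support the similarity. Because the cultures contained no antibiotic, the recombinant also reaches this level without selection during the production run.

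You could conclude that the cluster enables WCFS1 to secrete active plantacyclin B21AG at a titre comparable to that of B21, within about one dilution step. Under these culture conditions, the recombinant strain can replace B21 as your source of activity.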